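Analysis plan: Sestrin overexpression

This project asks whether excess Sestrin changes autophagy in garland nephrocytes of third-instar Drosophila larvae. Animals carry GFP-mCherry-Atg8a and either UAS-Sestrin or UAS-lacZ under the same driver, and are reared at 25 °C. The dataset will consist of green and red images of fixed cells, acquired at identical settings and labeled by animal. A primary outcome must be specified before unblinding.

Use whole-cell GFP as the primary outcome, interpreting a reduction as increased autophagy. We will subtract background, average cell means within animals, and compare genotypes using relative GFP = animal mean / mean of lacZ animals. Puncta and red/green ratios are excluded because apparently rapid reporter breakdown in nephrocytes leaves no large, countable vesicles, and mCherry is erratic. This readout has had mixed success elsewhere, so the analyst must confirm dimming with Tor RNAi and brightening with Atg5 RNAi in parallel crosses before interpreting the Sestrin result.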